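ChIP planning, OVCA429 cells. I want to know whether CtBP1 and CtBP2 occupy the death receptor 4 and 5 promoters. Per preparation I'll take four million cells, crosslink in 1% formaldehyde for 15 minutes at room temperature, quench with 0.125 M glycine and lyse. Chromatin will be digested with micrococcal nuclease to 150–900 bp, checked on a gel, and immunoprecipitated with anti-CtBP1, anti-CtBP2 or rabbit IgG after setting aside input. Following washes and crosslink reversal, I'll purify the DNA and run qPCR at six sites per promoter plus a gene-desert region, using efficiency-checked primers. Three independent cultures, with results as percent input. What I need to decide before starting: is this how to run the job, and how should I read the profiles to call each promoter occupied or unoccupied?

The design can support a call of occupied, but as written it cannot support unoccupied. I will add a positive-control locus for each antibody and pilot the fixation before committing the three cultures.

CtBP1 and CtBP2 reach DNA through other proteins. Formaldehyde does link protein to protein and may well be sufficient, but its reach is short, and capture of a corepressor depends on its partner and how long it stays bound. Poor capture would flatten all six sites together, exactly as true absence would. IgG and the gene desert measure only background, so neither would reveal that failure.

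For the pilot, I will compare formaldehyde alone with 2 mM disuccinimidyl glutarate for about 30–45 minutes followed by formaldehyde, rechecking the nuclease digestion for each. The CDH1 promoter is a reasonable candidate control, provided it enriches in these cells. If both fixations give similar enrichment at the control and the receptor promoters, I will keep formaldehyde alone.

I will call a promoter occupied when its percent input clearly exceeds both IgG and the gene desert in all three cultures, roughly threefold or more as a working threshold, ideally peaking across neighbouring amplicons. Fragments of 150–900 bp will locate binding only to within several hundred bases.

A flat profile with dual crosslinking and a working positive control means no detectable occupancy across the region tested. If the positive control is also flat, the experiment is uninformative.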